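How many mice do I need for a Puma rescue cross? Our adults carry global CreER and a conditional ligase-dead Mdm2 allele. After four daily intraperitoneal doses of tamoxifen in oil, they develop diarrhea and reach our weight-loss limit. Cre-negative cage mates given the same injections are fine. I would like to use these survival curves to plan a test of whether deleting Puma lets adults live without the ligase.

A sample size based on those curves could commit you to rescuing a genotype that is already survivable. With p53 primed, intraperitoneal tamoxifen in oil can severely damage the gut, and your controls lack the sensitivity to reveal that. Before breeding, get approval to give a few mutants the same doses subcutaneously. Weigh daily, examine the intestine, and confirm p53 accumulation and comparable recombination, rechecking at the end. Evidence for this effect is limited, so that pilot matters. If well-switched mice stay healthy, your planned cross would be testing protection from injection-dependent injury.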